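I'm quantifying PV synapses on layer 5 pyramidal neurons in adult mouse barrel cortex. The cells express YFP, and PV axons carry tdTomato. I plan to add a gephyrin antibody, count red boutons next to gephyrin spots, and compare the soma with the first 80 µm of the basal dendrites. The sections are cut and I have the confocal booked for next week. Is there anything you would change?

Yes, replace gephyrin with GABA-A receptor α1 and add synapsin. Your current criterion would probably discard a tenth of the basal dendritic synapses and two to three times that share on the soma, making somatic targeting look weaker than it is.

Call a contact synaptic when the tdTomato bouton touches the YFP cell, encloses synapsin and sits opposite α1 on that cell's surface. Use 0.15 µm as your initial limit between edges in 3D. Base thresholds on background and make sure the answer survives moving them. Never drop a bouton for lacking gephyrin.

Then calibrate both compartments, because α1 is not guaranteed to mark everything. Slide its channel out of register to estimate spurious hits. Use independently identified synapses, ideally from correlative electron microscopy, to measure the fraction missed on somata and, separately, on basal dendrites. Each final count is (confirmed − spurious)/(1 − fraction missed). My gephyrin figures have only a narrow evidence base, so they cannot replace that measurement.

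Publish each neuron's raw and confirmed contacts by compartment, so readers can judge the marker's influence.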